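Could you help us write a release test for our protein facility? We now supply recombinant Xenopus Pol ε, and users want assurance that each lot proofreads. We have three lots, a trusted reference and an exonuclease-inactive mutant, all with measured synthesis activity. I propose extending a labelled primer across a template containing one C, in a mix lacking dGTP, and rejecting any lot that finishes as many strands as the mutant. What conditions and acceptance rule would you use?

Settle the template base before setting any threshold, because your rule could reject every good lot. Intact human Pol ε crosses C about as efficiently as exonuclease-inactive enzyme when the other three dNTPs are at 200 µM, mainly through A insertion. Support for this is narrow and laboratories disagree, so establish what the frog protein does.

1. Prepare four substrates, each with one occurrence of the test base in the copied region. Pair A with a mix lacking dTTP, G with one lacking dCTP, T with one lacking dATP, and C with one lacking dGTP. The first three are your main candidates.
2. Dilute the reference and mutant to equal synthesis activity in a complete mix.
3. Supply 200 µM of each permitted nucleotide, since physiological amounts may conceal the difference. Keep DNA several hundredfold above enzyme so that released polymerase usually finds a fresh primer.
4. Withdraw samples each minute for four minutes. Human enzyme is run at 37 °C, but choose a temperature suited to yours.
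5. Resolve the products and compute 100 × full-length / (full-length + stalled). Unextended primer is left out. Take the mean only when product grows, primer remains abundant and the percentage is constant. Upward drift calls for less protein or shorter incubations.
6. Adopt a substrate on which the mutant reproducibly exceeds the reference. Set the acceptance range from repeated reference runs, and include both controls with every lot.

Before discarding a lot for high read-through, test mismatch excision without nucleotides and repeat with different dNTP and template stocks. If doubt persists, make the product with a biotinylated primer, bind it to streptavidin, clear single strands with exonuclease VII and melt away the template. Sequence it next to a complete-mix product. At a C site, G points to dGTP contamination or template carryover, whereas A indicates misinsertion or a deaminated template.

On the certificate, describe the result as relative bypass under forced conditions.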